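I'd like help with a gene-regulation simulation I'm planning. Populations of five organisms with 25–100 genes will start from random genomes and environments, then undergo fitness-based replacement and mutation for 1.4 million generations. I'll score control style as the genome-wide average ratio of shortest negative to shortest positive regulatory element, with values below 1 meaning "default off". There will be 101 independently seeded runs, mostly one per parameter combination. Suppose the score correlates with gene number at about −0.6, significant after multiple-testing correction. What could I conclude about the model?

Let's start with chance. With five organisms, drift is strong, and a single run could finish almost anywhere. But our runs are independently seeded, so that randomness adds scatter without lining up with gene number. It is already counted in the correlation test. With 101 runs, −0.6 has a rough 95% interval of −0.46 to −0.71, far from zero. Having mostly one run per combination limits what we can say about any particular setting, but the overall trend draws on all of them.

Next we can ask whether the score has a size effect built in. An average of ratios can sit above 1 even when positive and negative elements are statistically alike, because small denominators pull it upward. However, averaging over 100 genes instead of 25 reduces the noise without changing the expectation. To create our trend, the element lengths or counts within each gene would have to depend on gene number by construction, and nothing described suggests that. The starting genomes' scores give us an easy baseline.

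So we can conclude that, in this model and over these parameters, larger genomes tend to evolve lower scores, towards the "default off" end. Gene number accounts linearly for about 36% of the variation between runs, and we can attribute the effect to it provided the other parameters weren't varied in step with it. To say that large genomes actually are "default off", we look at whether their scores fall below 1, since the correlation gives only the direction.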